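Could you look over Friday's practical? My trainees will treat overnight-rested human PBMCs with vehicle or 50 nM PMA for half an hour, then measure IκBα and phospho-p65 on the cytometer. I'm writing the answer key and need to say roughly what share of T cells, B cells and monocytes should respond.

Put down essentially all T cells, essentially all B cells, and no robust monocyte response. Trainees may predict that many T cells need ionomycin as well, but that requirement concerns outputs such as cytokines. PMA reaches NF-κB through protein kinase C unaided.

Have them overlay each lineage on its vehicle histogram and look for entire peaks moving, with IκBα down and phospho-p65 up, even if the tails overlap. Add a 100 ng/mL ultrapure LPS tube to demonstrate monocyte activation. Rehearse once with your cells, since donor variation is not well characterized.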